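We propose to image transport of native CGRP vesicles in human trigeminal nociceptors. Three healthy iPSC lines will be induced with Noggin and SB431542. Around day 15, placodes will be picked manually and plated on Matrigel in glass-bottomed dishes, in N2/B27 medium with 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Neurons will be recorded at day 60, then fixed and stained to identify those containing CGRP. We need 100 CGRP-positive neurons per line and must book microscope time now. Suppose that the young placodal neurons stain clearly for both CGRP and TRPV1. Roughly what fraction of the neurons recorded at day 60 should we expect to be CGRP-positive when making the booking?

The staining I am offered describes young neurons, but the booking depends on those alive and still making CGRP at day 60. I can carry the early result forward only if the same cells survive and keep their phenotype for about six more weeks. TRPV1 supports a nociceptor-like identity at the outset, but it doesn't guarantee either condition.

So what would maintain them? Developing peptidergic nociceptors depend on NGF acting through TrkA, both for survival and for sustained CGRP expression. This medium has none. BDNF acts through TrkB and favours other sensory populations, so I could have a healthy-looking dish in which the cells I want have died or stopped making the peptide. A total neuron count would hide both changes.

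I wonder whether anything else fills the gap. Forskolin raises cAMP, which can stimulate CGRP transcription and support survival, but I wouldn't trust 2 µM to replace weeks of trophic signalling. Ascorbate and N2/B27 provide general support. Growth factor traces in Matrigel should dwindle with feeding, and although non-neuronal cells carried over during picking might supply some NGF, that would be patchy. These give me reason to expect a few positive cells, but hardly a majority.

Could the final stain distort the count? Release during imaging might weaken the signal, but ordinary recording shouldn't empty the soma of peptide. Three lines won't average away the larger risk, because they share the medium. And since I learn each cell's identity only afterwards, every negative neuron costs microscope time. At 2%, finding 100 means recording 5,000 per line.

I would budget on about 2% CGRP-positive at day 60, with almost none a real possibility. I am fairly confident the fraction will be low, but unsure of the exact figure. That implies roughly 5,000 recordings per line, so I would not book on this protocol as written. Add NGF from plating onward to reduce the risk of losing the CGRP population.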